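If a dye-labelled peptide falls out of solution, you might conclude that the peptide is insoluble. You could be wrong. People who label peptides for binding assays can find that a perfectly soluble one becomes unusable, even with the dye well away from its binding motif. The reason is unknown. What is general here is that a property of the labelled molecule need not belong to the original.

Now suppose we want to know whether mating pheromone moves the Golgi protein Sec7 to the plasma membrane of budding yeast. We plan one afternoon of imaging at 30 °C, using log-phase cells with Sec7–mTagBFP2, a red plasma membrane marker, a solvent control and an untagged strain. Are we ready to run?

Notice that we have only one labelled version, so whatever the label contributes will look like biology. Sec7 is our peptide, mTagBFP2 our dye, and location our solubility. I am claiming a shared pattern, since neither mechanism is known. But many yeast mTagBFP2 fusions do appear at the plasma membrane in one experiment and look normal in the next. Our afternoon could produce a convincing, false pheromone response.

Would the controls save us? The untagged strain excludes autofluorescence, and the red marker merely confirms where the glow is. So first make Sec7–GFP, changing nothing but the fluorescent protein. Run both fusions, with and without pheromone, on three or more days, and count ringed cells day by day. If only the blue version responds, report a probable artifact.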